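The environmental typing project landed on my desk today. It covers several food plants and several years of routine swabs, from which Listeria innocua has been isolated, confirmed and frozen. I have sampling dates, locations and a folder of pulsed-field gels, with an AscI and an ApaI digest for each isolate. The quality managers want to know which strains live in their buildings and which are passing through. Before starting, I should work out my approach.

The decision that matters most is who gets into the analysis. I would normally demand two good profiles, but this protocol was designed for L. monocytogenes. In L. innocua, a clone can give clean AscI bands and never type with ApaI. If that clone dominates a plant, my quality filter would delete the answer. Methylation might explain the failure, though that is untested, and the evidence is too narrow to predict my own rate.

So first I'll take everything with a sound AscI lane, cluster with Dice and UPGMA at 1.5% position tolerance, and put indistinguishable patterns together.

Next I need to separate stubborn strains from bad bench work. One fresh plug per ApaI failure seems a sensible allowance, run beside a strain I know ApaI cuts. My XbaI ladder can't tell me that ApaI is active. If the control fails, I'll fix the run. If neither enzyme cuts, I'll question the plug. If the control is fine and that plug again works only with AscI, I'll write "ApaI non-typeable", keep the isolate and move on.

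That status joins the AscI pattern in the pulsotype, just as an ApaI pattern would. I mustn't confuse it with "not tested" or let the software discard bandless entries. Any typeable isolate with the same AscI pattern gets flagged as a possible relative.

Could unrelated strains fail alike? They could, so I'll send representatives from different plants and years for sequencing. Matching multilocus sequence types would be supportive but possibly coarser than AscI, so I'd prefer genomes.

I'm fixing persistence now as recurrence within a plant across six months or longer. I'll mark one-enzyme calls and warn the managers that strains can also be brought in repeatedly.

Last, I'll tally whether failures follow AscI types across runs, suggesting the strain, or follow runs, suggesting our technique. Then I'll make an AscI-only persistence list and chase down every type my final list lacks.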